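## A pooled reference can exceed every group

When switching spirometry references from GLI 2012 to the pooled GLI 2023, it is unsafe to assume that people of European ancestry always gain percent predicted. At average height, GLI 2023 predicted forced vital capacity (FVC) exceeds all four GLI 2012 group predictions, including European, after about age 78 in women and 91 in men. The crossover comes earlier in taller people. Beyond it, switching lowers percent predicted.

The age trajectory also changes. Over ages 65 to 95, predicted relative annual FVC decline is about a quarter to a third slower under GLI 2023. In young children, its predictions nearly equal European values, then fall below them through adolescence.

## What to do

Before switching, calculate both references across your participants' ages, sexes and heights. Compare predicted volumes and annual change as a percent of predicted FVC. To convert results, use new percent predicted = old percent predicted × old prediction / new prediction.

Add a second analysis using GLI 2012 Other, the average of the four group predictions. It needs no ancestry assignment, keeps the 2012 age trajectory and stays within the group range. That does not establish that it is more accurate, and using it alone departs from the ATS/ERS recommendation, so report both.

## Why it happens

An average stays within the range of its inputs, but a refitted regression need not. Both references use the same data, but GLI 2023 applies constant group weights, leaving the weighted European share falling through childhood and rising through adulthood. The fitted age curve may absorb that trend, although a shifting mix alone cannot exceed the European value. Alternatively, refitting may have changed the curve where data are sparse, and GLI 2012 may itself overstate late-life decline. Comparing references works under either explanation.

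## The check

To verify your code, confirm that GLI 2023 predicted FVC for a 163 cm woman rises above the GLI 2012 European prediction near age 78.

## Where it applies

This holds for both sexes at the 25th to 75th height percentiles, within ages 3.5 to 95. FEV1 and FEV1/FVC show similar trends, with FEV1 somewhat less affected than FVC. The slower relative FVC decline starts at about 52. Effects on patient classification and clinical outcomes are untested. For extreme heights or other pooled references, calculate the difference rather than assuming its direction.

By default, compare the equations before switching, and run GLI 2012 Other alongside GLI 2023.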